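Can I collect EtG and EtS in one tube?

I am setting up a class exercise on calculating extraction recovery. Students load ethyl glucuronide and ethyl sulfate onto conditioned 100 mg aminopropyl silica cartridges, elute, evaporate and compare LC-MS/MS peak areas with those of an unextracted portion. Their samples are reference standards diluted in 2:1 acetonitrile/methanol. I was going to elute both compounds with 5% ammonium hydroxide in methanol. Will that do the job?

Yes, use the single elution with 5% ammonium hydroxide in methanol. The base removes the positive charge from the aminopropyl groups, and in methanol both analytes come off almost completely.

That eluent causes trouble when the cartridge has been loaded with meconium extract, because it also releases matrix compounds that interfere with the measurement. For those samples, you would collect EtS with ammonia in acetonitrile, wash out impurities with 1% formic acid in methanol, and then collect EtG at 3%. Your students are loading reference standards in solvent, so there are no meconium components to separate. Extra fractions would only add handling.

Have them collect the eluate, dry it under nitrogen at 50 °C and redissolve it in 100 µL of 0.1% aqueous formic acid. Percent recovery is 100 times the extracted peak area divided by the unextracted peak area, with both representing the same starting amount in the same final solvent and volume. If someone gets a low value, check the flow-through and a second portion of eluent.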